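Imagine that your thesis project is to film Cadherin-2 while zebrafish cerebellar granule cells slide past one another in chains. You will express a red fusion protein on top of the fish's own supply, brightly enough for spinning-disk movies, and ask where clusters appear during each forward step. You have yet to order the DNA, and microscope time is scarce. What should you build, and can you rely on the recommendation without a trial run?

You can rely on the starting design, but you still need the trial.

Most people would remove the adhesive region and assume the rest is harmless. With its tail attached, though, that protein is a dominant negative. Strongly expressing cells polarize and fail to join chains. What about tagging the whole protein? That reportedly arrests them too, although there is little evidence on it. Either one, overexpressed from mRNA, badly deforms the hindbrain.

So make two changes. Delete EC2 through EC4, and put mCherry where the tail was. Keep everything else. Bright granule cells carrying this protein leave and migrate alongside their neighbors, and heat shock around migration onset is a workable way to induce it. You needn't rediscover those things. Just don't economize by making one deletion, because we don't know that either suffices.

What you must test is your own expression level in your own embryos. Make mosaics at the brightness you intend to film. Record bright cells next to non-expressing ones, and include dominant-negative embryos so that you can recognize disruption. Do the cells depart? Do they form chains? Do they head the right way? Don't settle for a long cell moving briskly. Cells that lose Cadherin-2 as migration begins look just like that, and they wander off alone. If your bright cells stall or stray, try reducing expression and compare again. With a constitutive promoter, another cadherin or another cell type, you can't count on tolerance.

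Next, check the signal. Confirm co-immunoprecipitation with differently tagged full-length cadherin, which is known to work in cultured-cell extracts. Confirm colocalization in embryos, where the evidence is thinner. Counterstain membranes to see which clusters are on the surface.

None of this proves that the reporter follows native cadherin. For quantitative native localization, try tagging the endogenous gene first. Nor should you use this reporter for rescue or tail-dependent regulation. For your movies, order the double deletion and spend your first session on the neighbor comparison.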